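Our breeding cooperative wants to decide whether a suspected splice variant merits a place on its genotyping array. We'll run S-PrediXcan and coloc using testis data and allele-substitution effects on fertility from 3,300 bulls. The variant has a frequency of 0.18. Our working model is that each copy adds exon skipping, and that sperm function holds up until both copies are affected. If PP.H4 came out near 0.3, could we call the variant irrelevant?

Your model has a threshold between cause and outcome, whereas your statistic measures an average change per step. When most of the steps observed fall short of the threshold, that average is small, however serious it is to cross it.

Roughly 970 of your bulls would have one copy and normal fertility, and only about 110 would have two. Substitution effects would carry around 30% of the available chi-square signal. Given strong splicing evidence and faint fertility evidence, coloc can favour an association with splicing alone. A PP.H4 of 0.3 might therefore lead you to discard the causal variant.

Base the decision on recessive fertility statistics, entered into both S-PrediXcan and coloc. Combining them with dosage weights is a usable approximation, since the graded skipping and the homozygous defect would travel on one haplotype.

Fit both 1/0/0 and 0/0/1, carry forward the smaller P value at every variant, and invert the sign of 1/0/0 effects. If the recessive peak is stronger and genome-wide significant, analyse all variants within about 5 Mb either side. Gene P values will tend to be generous, so also require PP.H4 above 0.8. Finally, check that conditioning on your variant removes the peak, and plot both traits by genotype. Skipping should climb with each copy, and fertility should fall only with the second.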